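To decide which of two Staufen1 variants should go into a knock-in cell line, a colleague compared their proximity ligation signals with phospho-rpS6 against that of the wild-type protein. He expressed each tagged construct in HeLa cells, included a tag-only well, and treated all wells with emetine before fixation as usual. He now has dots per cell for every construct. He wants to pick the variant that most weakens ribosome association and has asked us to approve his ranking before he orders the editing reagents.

The order should wait until he knows whether emetine preserved the wild-type signal. An irreversible elongation block keeps ribosomes on mRNA, yet proteins that depend on active translation can still be lost. Emetine can reduce their proximity signal while inducing eIF2α phosphorylation, a marker of initiation arrest. If that happened here, the wild type would already look partly defective, and real differences between variants could be compressed or distorted.

First, he should repeat the comparison with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix without delay. Each construct also needs a vehicle-only well, because fixation by itself may capture the association.

Second, he should blot parallel cultures for phosphorylated and total eIF2α, the tagged protein, and phosphorylated and total rpS6. A poorly expressed variant could give fewer dots while associating normally.

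Third, he should compute (treated − tag-only)/(vehicle − tag-only) from dots per cell, starting with the wild type. The ratio will be unstable for any variant close to background. A treatment qualifies when the value is near one and eIF2α phosphorylation is unchanged from vehicle. Otherwise, he should lower the dose, shorten the incubation or leave out the inhibitor.

Fourth, he should test translation dependence in separate wells given puromycin or cycloheximide at 200 µg/ml for one hour. A dependent association should yield markedly fewer dots. These wells must stay out of the ranking.

Finally, he should rank the variants by background-subtracted signal relative to wild type, at comparable expression, under the qualifying condition. Sucrose gradients should confirm that wild-type protein travels with polysomes after mild cycloheximide and leaves them after puromycin.

The concern is based on one protein, and eIF2α phosphorylation is not a proven cause of signal loss. A very brief emetine pulse might be acceptable, but it must pass the same checks before it determines which cell line he builds.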